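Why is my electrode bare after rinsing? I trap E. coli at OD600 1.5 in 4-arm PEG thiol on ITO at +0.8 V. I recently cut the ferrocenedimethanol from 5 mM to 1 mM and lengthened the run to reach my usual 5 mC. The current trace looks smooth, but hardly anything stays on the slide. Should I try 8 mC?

Go back to 5 mM first. Below roughly 2 mM, E. coli suspensions can pass plenty of charge while forming little gel, even at your modest density. The cells probably reduce the oxidized mediator, sending it back to the electrode without making crosslinks. Extra time pays off only once oxidant delivery outruns that loss.

The mechanism is inferred and the cutoff comes from one formulation, so check yours by plotting thickness against charge at several concentrations from 0.5 to 5 mM. Wherever the curve stays flat, add mediator before adding seconds.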